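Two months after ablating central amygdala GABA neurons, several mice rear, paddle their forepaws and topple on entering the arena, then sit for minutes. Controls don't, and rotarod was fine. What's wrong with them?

They are almost certainly having seizures. Rearing with forelimb clonus and falling is the classic Racine stage 5 pattern, and the sitting afterward fits postictal depression. Losing these inhibitory neurons can cause epilepsy within one to two months, probably by disinhibiting the posterior basolateral amygdala, and new environments seem to trigger attacks. A normal rotarod is expected, since coordination can be intact between episodes.

Pause testing and involve your vet today, because these seizures can be fatal. Agree on rescue treatment, endpoints and protocol reporting. Time each episode, leave the mouse unrestrained on a safe surface, and treat five minutes of seizing, or repeated seizures without recovery, as an emergency. Use tunnel handling and avoid elevated apparatus and water tasks.

Save the arena videos for blinded scoring, and record all ablated mice and some controls in their home cages for a week or two, since others may be seizing unseen. Video EEG will confirm it and catch subtle events. Cover cage changes and any resumed testing, because a mouse that is quiet at home may still seize in the arena. At histology, check for spread into the basolateral amygdala and piriform cortex, though an accurate lesion can be enough, and stain the hippocampus for ΔFosB or NPY as evidence of recurrent seizures.

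Recheck your existing data, because postictal sitting can be scored as freezing or anxiety. Analyze with and without ictal and postictal periods, and report the seizure incidence. For the next cohort, prefer brief, reversible inhibition or earlier testing, or target a narrower population, and reduce the volume or titer if you found spread. Keep the EEG, since none of these is known to be seizure-free.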